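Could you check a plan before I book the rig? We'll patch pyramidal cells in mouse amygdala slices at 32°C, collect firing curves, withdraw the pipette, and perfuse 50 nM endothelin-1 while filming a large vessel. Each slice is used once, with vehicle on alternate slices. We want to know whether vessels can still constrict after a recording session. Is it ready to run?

You are giving a strong dose to tissue in which several kinds of cell respond. Such treatment can upset whatever a measurement relies on, and the upset then passes for a specific effect. In flies, for instance, a toxin used to silence smell neurons also damages their axons, so injury can be read as a consequence of silence.

With endothelin-1, amygdala vessels constrict at 1 nM and above, recordings destabilize, probably through tissue movement, and spikes vanish. That is why firing studies should use about 200 pM, which spares the vessels and only partly reduces firing.

To mislead you, though, the disturbance must reach your data. Your neurons may well fall silent, but their curves will already be saved, and constriction is the very thing you are scoring. Go ahead at 50 nM, and compare the change in diameter with vehicle.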